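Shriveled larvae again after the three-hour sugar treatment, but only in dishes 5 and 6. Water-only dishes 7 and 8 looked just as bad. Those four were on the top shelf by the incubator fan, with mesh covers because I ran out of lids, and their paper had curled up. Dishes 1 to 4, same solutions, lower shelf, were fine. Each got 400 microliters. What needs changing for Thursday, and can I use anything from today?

Those four dishes almost certainly dried out. Mesh covers beside the fan would let 400 microliters evaporate quickly, and the curled paper and equally shriveled water-only larvae both point away from the sugar.

On Thursday, put every dish on the lower shelf with a solid lid, inside a loosely closed box lined with wet paper towel. If you're still short of lids, use foil or Parafilm with a few pinholes. Keep the 400 microliters, since it worked in dishes 1 to 4, and mix up the positions of the treatments. The paper should glisten without pooling.

Beforehand, leave a dish without larvae in that setup for three hours, weighing it before and after. Each milligram lost is a microliter. If it loses more than about a tenth of the liquid, switch to 1% agar made up in each solution, which holds moisture much better.

You can use dishes 1 to 4 from today, provided they cover the comparison you need, though count them as one small replicate. Exclude all of 5 to 8, including any larvae that look normal or recover, because dehydration affects behavior and physiology, and the sugar will have concentrated too. Since this has happened before, check whether the earlier affected dishes were also under mesh or near the fan.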